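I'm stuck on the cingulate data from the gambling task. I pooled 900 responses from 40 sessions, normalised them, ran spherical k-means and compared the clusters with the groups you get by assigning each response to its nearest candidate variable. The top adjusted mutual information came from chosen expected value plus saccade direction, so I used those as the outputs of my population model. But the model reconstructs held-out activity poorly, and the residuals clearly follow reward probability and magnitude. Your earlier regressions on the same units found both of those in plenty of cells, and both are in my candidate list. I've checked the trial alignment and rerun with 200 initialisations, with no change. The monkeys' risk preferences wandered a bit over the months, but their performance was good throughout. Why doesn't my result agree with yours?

Most likely your winning pair is incomplete, because the peak in adjusted mutual information tends to undercount encoded variables. Regression asks whether a variable affects firing, whereas your score asks which variables reproduce a partition. Correlated variables can share a cluster, and the chance correction can penalise adding even a real one. Decide how many outputs you need separately from which ones match best.

These are the causes I'd consider, likeliest first:

1. Expected value is absorbing probability and magnitude. It correlates with both, so their clusters easily merge, and cells mixing them get assigned to it. Choose outputs by held-out reconstruction, or add variables while each explains at least another 5% of responses in regression. Then inspect the best subset at each size.
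2. Pooling is blurring the tuning, which encourages merging. As risk preference drifts, subjective value and the chosen gambles change, so one fixed candidate vector fits sessions unevenly. Fit utility and probability weighting per session, recompute the candidates, and pool only sessions with similar preferences.
3. Opposite tuning signs may be splitting groups. If you haven't already, mirror the responses and include both signs of each candidate.

Start by fitting ridge regressions with expected value and direction, then adding probability and magnitude, using identical held-out trials. Improvement even within sessions supports the first cause, while a gain that disappears with session-specific value supports the second.

The size of any undercount depends on your data. To confirm, simulate cells from the regression weights with realistic noise and session drift, and run your clustering. If it returns the same pair, it is missing variables you know are there, and I'd use reduced-rank regression for the population model.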